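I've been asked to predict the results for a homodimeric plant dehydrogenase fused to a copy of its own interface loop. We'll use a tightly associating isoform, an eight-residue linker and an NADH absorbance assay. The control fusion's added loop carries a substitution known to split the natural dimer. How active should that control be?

I'm being asked to equate a small edit with total removal. But edits leave remnants, which can be large in effect. Speech software told to cancel vowel variation still delivers a good deal to the ear, probably because its tracking is imperfect.

My zero setting is the substitution. It damages both halves of a natural dimer but only one side of the tail's contact, and the linker keeps that tail concentrated. Activity could be low, tempting me to dismiss a specific block.

I can only suspect this for our enzyme, but in caspase-9 such a tail can inhibit completely, probably by continuing to bind. Our isoform's tight association might strengthen that grip. I'll order a scrambled loop with the same composition and linker, contacts out of register, and compare all fusions with unfused isoform at equal concentrations in one buffer. If the block is specific, the scramble should retain full activity.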